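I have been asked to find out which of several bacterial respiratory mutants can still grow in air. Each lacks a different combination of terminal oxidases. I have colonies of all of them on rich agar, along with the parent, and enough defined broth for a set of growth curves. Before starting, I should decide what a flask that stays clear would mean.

It might only reflect the plate I picked from. Bordetella bronchiseptica with Cta1 as its sole oxidase fails in Stainer-Scholte broth straight from Bordet-Gengou agar, yet grows much like wild type after passage on Stainer-Scholte agar. That is a qualitative observation in one background, so I need to test my strains. I will solidify my broth with 1.5% agar, restreak everything once, parent included, and inoculate at equal density from both plate types. Growth only from the defined plates points to culture history. Failure from both suggests a real defect in that broth.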